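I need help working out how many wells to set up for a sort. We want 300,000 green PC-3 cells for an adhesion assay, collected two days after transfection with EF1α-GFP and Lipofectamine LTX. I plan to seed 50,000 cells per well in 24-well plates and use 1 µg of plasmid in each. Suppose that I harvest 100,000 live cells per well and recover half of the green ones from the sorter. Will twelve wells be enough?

First drop the plasmid to 0.1 µg per well, keeping the lipid at its full 2.75 µL. PC-3 cells react strongly to foreign DNA, and with your reagent and construct this change lifts the green fraction from around 40% to around 70%. Don't make up the difference with empty vector, as that could take the gain away again.

Then calculate the number of wells as the target divided by the product of live cells per well, positive fraction and sort recovery.

Taking your harvest and recovery figures as assumptions at either dose, 1 µg would supply 100,000 × 0.4 × 0.5, or 20,000 cells per well. Twelve wells would give about 240,000 and leave you short. The smaller dose would supply 100,000 × 0.7 × 0.5, or 35,000 per well, so nine wells would just meet the target.

The improvement is in how many cells are positive, so set the sort gate at the brightness your assay needs. Seed all twelve wells for a margin, and transfect them with 0.1 µg each.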